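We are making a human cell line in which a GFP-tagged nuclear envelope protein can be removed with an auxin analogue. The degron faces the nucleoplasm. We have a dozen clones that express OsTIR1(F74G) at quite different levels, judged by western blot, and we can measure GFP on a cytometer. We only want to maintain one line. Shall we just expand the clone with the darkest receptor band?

Depletion does not keep improving as receptor rises. In budding yeast, moderate expression from ADH1 is enough, while very strong expression can leave more target and increase degradation without auxin. That may not carry over to human cells, so test low, medium and high expressers together. Subtract untagged background from all readings. For each clone, divide treated GFP by untreated GFP to see what survives, and compare untreated GFP with the tagged, receptor-free parent to see what was already lost. Expand the clone with the least residue at your assay time and acceptable untreated loss.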